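Dear colleague,

Saline washed through a mouse lung can bring out surprisingly few immune cells after long mineral fibres have badly damaged it. Congested regions may hold the cells back, so a harmful fibre can look mild. Counts mislead whenever the fraction recovered differs among the things being compared, which brings me to your plan.

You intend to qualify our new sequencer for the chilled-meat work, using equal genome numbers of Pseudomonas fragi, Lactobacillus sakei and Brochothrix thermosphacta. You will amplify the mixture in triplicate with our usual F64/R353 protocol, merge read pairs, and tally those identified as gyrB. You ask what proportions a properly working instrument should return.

Your gyrB tally corresponds to the wash, and the reads it rejects to cells left in the lung. The lung mechanism is uncertain, but ours is known. These primers also amplify parE, a paralogue, which makes up about 80% of Brochothrix reads and 30% of L. sakei reads. Pseudomonas gives none.

Even if all three species amplified equally overall, you would keep 100 Pseudomonas reads for every 70 from L. sakei and 20 from Brochothrix. Expect something nearer 53%, 37% and 11% than equal thirds, and you might then blame a sound machine.

Lung researchers need tissue sections to see what they missed, but you need only a fuller reference. Include both genes for all three species, assign reads against them together, and divide each species' summed reads by the combined total. Resist halving the Firmicutes, as that would undercount them again. Some amplification bias may remain, so run the same libraries on the old instrument and compare the two using gyrB plus parE counts.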